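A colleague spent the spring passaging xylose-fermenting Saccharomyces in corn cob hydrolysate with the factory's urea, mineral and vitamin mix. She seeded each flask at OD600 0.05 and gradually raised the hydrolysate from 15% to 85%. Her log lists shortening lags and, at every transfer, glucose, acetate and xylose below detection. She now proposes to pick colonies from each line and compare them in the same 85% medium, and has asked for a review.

Her plan is sound. Passaging solely in factory medium is a concern when growth ends before the xylose is used, because tolerance is then selected without xylose consumption. Her log shows the xylose exhausted at every transfer, so that phase was under selection throughout, and there is no reason to add yeast extract lines. Her light inocula also kept cell density from hiding poor tolerance. She should pick the colonies and run the comparison as proposed, ranking by residual xylose and final biomass, and then by lag.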